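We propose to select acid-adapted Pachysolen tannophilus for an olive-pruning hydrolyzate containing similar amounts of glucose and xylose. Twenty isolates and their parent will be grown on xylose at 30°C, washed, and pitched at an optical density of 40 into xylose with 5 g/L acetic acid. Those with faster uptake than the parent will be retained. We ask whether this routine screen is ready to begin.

Review: The screen isolates one stage of a process but will judge fitness for all of it. Qualities needed only in the omitted stages get no credit. Dense gels, for example, look poor when tested with blood vessel cells alone, yet serve well when they must survive shaking and deliver those cells to an organoid.

The omitted stage here is inducing xylose metabolism in acid after using glucose. Isolates improved only in that respect would be thrown away.

In Scheffersomyces stipitis, the inoculum's sugar can invert such rankings, perhaps because adaptation speeds the switch. That is grounds for suspicion in Pachysolen, and I would check before discarding anything. Give each strain two precultures, with 50 g/L glucose or xylose, and harvest before depletion. Measure specific uptake from pitching, include acid-free controls, and test for a strain × preculture interaction. If the orders disagree, favor the glucose-grown one and confirm it in your hydrolyzate.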